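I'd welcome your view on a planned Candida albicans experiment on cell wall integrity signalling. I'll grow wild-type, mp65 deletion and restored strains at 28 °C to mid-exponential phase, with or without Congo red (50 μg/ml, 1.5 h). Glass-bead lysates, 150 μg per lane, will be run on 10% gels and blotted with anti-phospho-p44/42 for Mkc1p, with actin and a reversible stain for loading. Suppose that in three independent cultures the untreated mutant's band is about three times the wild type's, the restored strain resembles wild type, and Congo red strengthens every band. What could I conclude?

Your antibody reports the amount of Mkc1p phosphorylated on its activation loop. Actin and the stain correct for lysate loaded, but they don't correct for Mkc1p abundance, so the mutant could have more kinase, a larger phosphorylated fraction or both. For abundance alone to explain the band, total Mkc1p would have to triple with the phosphorylated fraction unchanged. Some increase is plausible, because cell integrity signalling in yeasts can raise expression of its own MAP kinase. However, that would itself be a consequence of pathway activity, and the lysate would still contain three times as much of the active form. A tripling unrelated to wall signalling is much less likely in a strain lacking a cell wall protein. Abundance therefore limits what you can say about mechanism without undermining the main reading.

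The strains might also break differently, since a weakened wall could release protein more readily. Loading equal protein largely cancels differences in yield, and agreement between actin and the stain would leave little room for a threefold error. The mutant could respond more strongly to harvesting, but rapid cold handling with phosphatase inhibitors leaves little opportunity for that, and the further rise with Congo red shows that handling hasn't saturated the response.

Finally, this antibody also recognizes phosphorylated Cek1p. At roughly 49 kDa, compared with 59 kDa for Mkc1p, it should separate well on your 10% gel, so you can quantify the correct band.

You could conclude that loss of MP65 raises basal phosphorylated Mkc1p about threefold, that restoring the gene reverses this, and that the pathway still responds to Congo red. This supports elevated basal cell integrity signalling, consistent with a chronically stressed wall. Report it as phospho-Mkc1p relative to total protein or actin. You would need a total Mkc1p blot, or a tagged allele, only to make the further claim that a greater fraction of the kinase is phosphorylated.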